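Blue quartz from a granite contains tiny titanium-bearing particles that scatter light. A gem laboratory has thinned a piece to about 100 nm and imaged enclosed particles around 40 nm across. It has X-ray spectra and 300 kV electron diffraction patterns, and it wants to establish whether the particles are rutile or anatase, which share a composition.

An electron crossing a particle also crosses about 60 nm of quartz. Let p and q be reciprocal lattice vectors of particle and host. Successive deflections add, so spots appear at p, q and p ± q. Ignoring q leaves false spacings of 1/|p ± q|, and narrowing the beam cannot bypass the overlying host.

If quartz loses its periodicity, every sharp spot involving q disappears. Irradiation therefore isolates p, provided the host amorphizes first. This is observed for greenalite and siderite in chert, but titanium oxides need their own check on a spare particle.

Calibrate, document textures and save a pattern before altering anything. Expose all of the selected area at normal viewing intensity, condensing cautiously if required and avoiding full focus. Stop once quartz contributes only a diffuse band near 4 Å. At unchanged tilt, spots that persist in place represent p, whereas newly formed spots warn of alteration. Compare spacings, 1/|p|, and angles from several particles with both candidates.

If particle and host fade together, use low-dose nanobeam diffraction on particles that occupy the foil's full thickness.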